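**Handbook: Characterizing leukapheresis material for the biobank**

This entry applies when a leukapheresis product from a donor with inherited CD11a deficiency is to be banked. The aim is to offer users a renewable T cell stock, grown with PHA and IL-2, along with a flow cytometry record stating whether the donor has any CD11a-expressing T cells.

1. **Reserve uncultured mononuclear cells and base the record on them.** Some donors carry revertant memory T cells, which have regained CD11a, yet their expanded lines show no surface LFA-1. Typing the stock would misclassify these donors.
2. **Stain for CD11a and T cell subsets, then sequence *ITGAL* directly from sorted positives.** A restored allele or compensating mutation confirms reversion.
3. **Test division before promising a revertant stock.** Deficient cells multiply normally with CD3/CD28, whereas revertants, on anecdotal evidence, respond to neither that nor PHA by dividing. Stimulate dye-labeled, unsorted cells for five days, and compare dye dilution and absolute counts of positives and negatives within each subset. Stain CD11a only on a day-0 aliquot and at harvest, so that antibody cannot influence growth.
4. **Choose the stock accordingly.** If positives divide, try sorting them onto feeders, though success is uncertain. To supply a renewable positive stock, repair the deficient line with CRISPR-Cas9 and a donor template, and catalog it as gene-corrected.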